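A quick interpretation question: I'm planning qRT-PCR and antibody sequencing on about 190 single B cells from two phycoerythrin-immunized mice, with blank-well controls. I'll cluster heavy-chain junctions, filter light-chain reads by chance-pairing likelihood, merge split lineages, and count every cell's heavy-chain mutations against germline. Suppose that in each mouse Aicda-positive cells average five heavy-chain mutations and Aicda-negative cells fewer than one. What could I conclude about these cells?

Aicda encodes AID, the enzyme that initiates somatic hypermutation, so the direction makes biological sense. I still want to ask whether the counting could create a gap of more than four mutations per heavy chain.

My first thought is sequence error or a mismatched germline reference. Amplification errors should contribute well under one change per consensus sequence and affect both groups. A strain allele missing from the reference could add several false mutations, but it would have to be concentrated in the Aicda-positive cells. The near-germline negative cells suggest that the background is low, and identical substitutions recurring in unrelated clones would expose any exception. I would count within the V segment so that junctional additions are not scored as mutations.

Next I wonder about lineages. One large, heavily mutated clone could lift the positive average, but it would have to dominate in each mouse separately, and the junction clustering will show whether it does. Errors in light-chain filtering or lineage merging matter little here, because every cell's heavy chain is compared with germline regardless of its assigned family.

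Finally, Aicda RNA is a snapshot, whereas mutations accumulate over a cell's ancestry. Some negatives could be detection failures, or memory cells and plasmablasts that have switched the gene off. Those would put mutated cells in the negative group and narrow the gap, so they cannot account for it.

I would conclude that, in both mice, Aicda-expressing cells carry substantially more somatic mutation, as expected of germinal center cells, while the negative cells are mostly near germline, consistent with naive or early extrafollicular cells. Bcl6 or other markers could confirm those identities. The comparison would not show that a cell's current Aicda level sets its mutation rate, or that the mutated antibodies bind phycoerythrin more tightly.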